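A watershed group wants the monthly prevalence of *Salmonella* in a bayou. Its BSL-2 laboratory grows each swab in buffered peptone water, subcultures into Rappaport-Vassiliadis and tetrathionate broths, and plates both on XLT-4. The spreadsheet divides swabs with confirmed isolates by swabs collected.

Let p be the fraction of pre-enrichments holding culturable *Salmonella*, and m the fraction of those that both broths miss. The spreadsheet then estimates p(1 − m). For surface water, m may reach a tenth or more and vary seasonally, so apparent prevalence can fall while p stays constant.

Exposing these misses requires bypassing the broths. Streak every pre-enrichment directly onto XLT-4 too, incubate at 37°C, read at 24 and 48 hours, and confirm suspects. Report (broth positives + direct-only positives)/swabs collected. Evidence on m is sparse, so approximate it monthly as direct-only positives/all positives.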